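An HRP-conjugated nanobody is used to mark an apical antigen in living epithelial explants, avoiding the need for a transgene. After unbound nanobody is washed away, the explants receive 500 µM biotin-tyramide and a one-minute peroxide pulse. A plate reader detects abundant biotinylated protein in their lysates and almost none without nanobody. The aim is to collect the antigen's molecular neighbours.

Suppose N radicals label protein, while nearby sites can accept only S. At least N − S must then land farther away, often on extracellular matrix micrometres distant. When N greatly exceeds S, distant label dominates. Omitting nanobody removes both signals, and the plate reader merely sums them.

It follows that N must fall. Dilute substrate stepwise towards 10 µM, or shorten the pulse, until co-stained antigen and biotin peak together across the explant's depth. Saturation is an inferred model, so trust the images. Because substrate access and S vary, retitrate for each preparation and compartment.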